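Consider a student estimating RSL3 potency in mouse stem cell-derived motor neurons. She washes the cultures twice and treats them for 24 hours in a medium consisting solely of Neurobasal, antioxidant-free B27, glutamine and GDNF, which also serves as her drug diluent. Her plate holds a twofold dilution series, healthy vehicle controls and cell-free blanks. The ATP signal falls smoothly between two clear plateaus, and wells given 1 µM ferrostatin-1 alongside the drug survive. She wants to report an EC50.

An RSL3 survival curve reflects the treatment medium as well as the cells. When that medium contains β-mercaptoethanol, as many motor neuron recipes do, killing can be masked even with antioxidant-free B27 and even though RSL3 acts downstream of cysteine supply. The effect is not seen in every laboratory, so anyone using the additive should compare curves with and without it.

This student's medium and diluent contain no such supplement, and her washes limit carryover from earlier feeds. She can therefore analyze the plate as it stands, with no additional medium arm.

For each well, she subtracts the mean blank, divides by the blank-subtracted vehicle mean, and multiplies by 100. She then fits a four-parameter logistic curve against log concentration and takes its midpoint as the EC50. The two plateaus anchor the fit, while ferrostatin-1 rescue supports ferroptosis as the cause of death. BODIPY-C11 oxidation in GFP-free cells provides the usual further confirmation.

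She reports the value with the exposure time and medium composition, and estimates its variability from independent differentiations.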